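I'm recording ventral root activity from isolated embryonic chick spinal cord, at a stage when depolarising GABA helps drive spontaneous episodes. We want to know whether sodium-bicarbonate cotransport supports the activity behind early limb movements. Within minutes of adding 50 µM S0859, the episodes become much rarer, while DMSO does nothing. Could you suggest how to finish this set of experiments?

First check whether GABA-A receptors still work. At 50 µM, S0859 can abolish their responses within minutes while sparing glutamatergic currents, which alone could suppress your episodes. The evidence is limited to hippocampal cultures, so test your cords. Voltage-clamp motoneurons in tetrodotoxin and puff isoguvacine at several voltages before and during treatment. If the current–voltage slope falls beyond vehicle rundown, match that block with gabazine and see whether episodes slow similarly. Credit the transporter only if an independent manipulation that preserves GABA-A conductance, such as a validated knockdown, reproduces the slowing.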